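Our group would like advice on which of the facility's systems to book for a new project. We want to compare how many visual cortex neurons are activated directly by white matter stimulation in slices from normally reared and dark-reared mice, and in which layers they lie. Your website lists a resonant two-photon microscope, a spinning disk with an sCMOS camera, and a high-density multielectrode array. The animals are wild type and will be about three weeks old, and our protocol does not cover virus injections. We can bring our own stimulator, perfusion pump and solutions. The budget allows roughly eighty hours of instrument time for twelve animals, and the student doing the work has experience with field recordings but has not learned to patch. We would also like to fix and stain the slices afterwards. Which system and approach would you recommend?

We'd recommend the resonant two-photon with Cal-520 AM, which gives you cell counts and positions without viruses or patching. Bath loading is patchy at three weeks, so pressure-inject the dye (about 0.5 mM, with Pluronic) at several sites across the layers and allow an hour. The handling is much like placing a field electrode.

- Book two pilot sessions of four hours, ideally with spare animals, then six hours per mouse.
- Image a column from pia to white matter in tiles at 30 Hz, giving ten single 100 µs pulses at each of four or five currents. Record a field potential to compare effective stimulation between groups.
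- If "directly" means monosynaptically, map in 4 mM calcium and 4 mM magnesium, which reduces polysynaptic firing without eliminating it and can hide some direct responders. Simply lowering the current may not work, because network bursts can start before most direct firing does, and imaging is too slow to separate them. This may vary between cortical areas, so use the pilots to compare field responses across currents in normal and high-divalent ACSF. In each slice, count at currents where late bursts are gone and the early field response is preserved.
- Finish with 10 µM NBQX and 50 µM D-APV. Surviving responders are activated electrically, mostly antidromically, while those lost are synaptically driven.
- Report responders as a fraction of loaded neurons per layer, with animals as replicates.
- Take a z-stack and mark the site with DiI before fixing, since Cal-520 won't survive standard fixation.

The spinning disk is a reasonable fallback but sees mainly cells near the damaged surface. The array is better if spike latency matters most, although overlapping evoked spikes make counts unreliable.

Keep dark-reared mice in darkness until anaesthetised, as light quickly triggers plasticity.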